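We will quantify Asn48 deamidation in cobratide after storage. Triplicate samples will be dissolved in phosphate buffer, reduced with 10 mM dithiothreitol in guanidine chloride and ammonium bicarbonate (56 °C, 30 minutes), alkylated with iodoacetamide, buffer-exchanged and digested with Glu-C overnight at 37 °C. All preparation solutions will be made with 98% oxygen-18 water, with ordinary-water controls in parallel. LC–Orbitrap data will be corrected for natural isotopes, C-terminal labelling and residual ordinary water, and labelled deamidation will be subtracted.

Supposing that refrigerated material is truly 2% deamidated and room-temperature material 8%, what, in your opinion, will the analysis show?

The stored samples and their measured digests differ by the deamidation introduced during preparation. Overnight incubation at 37 °C could convert tens of percent of a susceptible asparagine, as a rough estimate, and this need not cancel between samples. The design does not rely on cancellation, however. Storage deamidation adds about 1 Da, whereas deamidation in labelled water adds about 3 Da, so each sample reports its own artefact.

Residual ordinary water makes some new deamidation look old. If preparation converted 30%, then 2% ordinary water would add about 0.6 percentage points. That matters against a true 2%, but it is explicitly corrected, as are natural isotopes and C-terminal labelling.

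Conversely, old deamidation could look new if its aspartate or isoaspartate acquired label by recycling through succinimide. A substantial share would have to exchange to change the result, and this is much slower than asparagine deamidation near neutral pH, so little is expected overnight.

The analysis should therefore show about 2% for refrigerated material and 8% for room-temperature material, a roughly fourfold difference, with all peptide forms retained in the denominator. The lower value will be relatively less precise. The ordinary-water controls should read higher because they combine storage and preparation deamidation.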